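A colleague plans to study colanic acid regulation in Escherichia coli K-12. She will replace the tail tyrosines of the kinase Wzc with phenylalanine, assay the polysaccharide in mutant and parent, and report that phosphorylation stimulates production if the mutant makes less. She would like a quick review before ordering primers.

A drop would not establish stimulation. In one Vibrio cholerae strain, at least, certain phenylalanine substitutions in VpsO's tail reduce polysaccharide although a dead kinase increases it. Whether Wzc shares this reversal needs testing.

She should keep the tyrosines and compare the parent, a Walker A lysine-to-alanine Wzc, a deletion of the phosphatase gene wzb, and the double mutant. Alongside colanic acid, she should blot for Wzc and phosphotyrosine, since abundance can change and the double mutant must be shown to lose phosphorylation. I recommend ordering primers for those strains and taking the direction from them.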